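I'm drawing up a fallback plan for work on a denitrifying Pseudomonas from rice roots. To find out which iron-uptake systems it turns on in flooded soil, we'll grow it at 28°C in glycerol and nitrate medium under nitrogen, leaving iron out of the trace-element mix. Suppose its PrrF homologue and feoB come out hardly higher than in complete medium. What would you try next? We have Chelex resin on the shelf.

Before removing more iron, ask whether the cells need some in order to tell you that they're short of it. A flat readout can mean that a treatment was too mild, but when the treatment also cuts into the energy supply, it can mean that the cells were unable to act.

Your isolate will be running on denitrification, which ties up a great deal of iron. If that is the obstacle, Chelex would give you another flat result, and you might decide that these uptake systems go unused in waterlogged soil.

Its relative P. aeruginosa offers a warning. On nitrate without oxygen, omission can leave it scarcely dividing and low in iron, yet with PrrF and pvdS almost unchanged, so neither symptom demonstrates a response. With iron present and the Fe(II)-binding protein calprotectin added, it can grow and turn both up sharply, probably because a little iron stays within reach. Labs don't all find this, and your isolate needs its own test.

Start with viable counts. If the omission cultures grow as well as the controls, contaminating iron is plausible and the resin is worth trying. If they stall, return to complete medium with 5 µM Fe(II) and 1 mM calcium, and try 0, 10 and 20 µM calprotectin. Watch zinc and manganese markers as well, and keep the lowest dose, if any, that induces PrrF in a population that is still multiplying.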